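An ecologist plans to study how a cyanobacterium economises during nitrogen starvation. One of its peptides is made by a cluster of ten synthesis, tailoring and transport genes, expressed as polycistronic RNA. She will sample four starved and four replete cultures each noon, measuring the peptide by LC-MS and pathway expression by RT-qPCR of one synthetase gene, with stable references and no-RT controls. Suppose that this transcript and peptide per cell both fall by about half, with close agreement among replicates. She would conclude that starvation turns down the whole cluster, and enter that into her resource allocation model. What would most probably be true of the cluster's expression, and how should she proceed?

With stable references, no-RT controls and close replicates, I would believe the fall in the measured transcript. Sampling at noon limits variation from the daily cycle, and LC-MS independently shows less peptide per cell. The uncertain step is extending one amplicon to ten genes.

Polycistronic transcription makes that extension tempting, but it does not guarantee that all parts of a cluster change together. Cyanobacteria have many internal transcription starts and antisense RNAs, and segments of a long message can decay at different rates. Nitrogen starvation changes promoter use through NtcA and alternative sigma factors, so the treatment itself could separate synthesis genes from tailoring or transport genes.

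Does the matching fall in peptide rule that out? I do not think so. Reducing one limiting synthetase could halve production while the other genes stayed level or rose. A shortage of amino acids could also lower production, and increased export could lower the cellular pool. Agreement among replicates would look equally good in all these cases. For an allocation model the distinction matters, because she would be crediting the cell with savings on nine genes that she has not measured.

My expectation, held with moderate confidence, is that the cluster responds unevenly, with some genes falling and others unchanged or even rising, although I cannot say which. She should use the same RNA to assay all ten genes before entering a cluster term, and use a single factor only if they agree. Until then, her result supports a halving of one synthetase transcript and of the cellular peptide pool.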